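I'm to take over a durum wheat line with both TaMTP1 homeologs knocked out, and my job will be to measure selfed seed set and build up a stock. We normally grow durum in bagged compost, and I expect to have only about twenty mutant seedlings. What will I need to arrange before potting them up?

Compost zinc sterilizes Cadenza bread wheat lacking all MTP1. That is unproven in durum, but I'll start with Cadenza's remedy, washing roots and transplanting into equal volumes of sand and perlite. Three times weekly until maturity, I'll supply 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8. I'll leave a few mutants and wild-type siblings in compost, iodine-stain pollen just before anthesis, and count selfed grain.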